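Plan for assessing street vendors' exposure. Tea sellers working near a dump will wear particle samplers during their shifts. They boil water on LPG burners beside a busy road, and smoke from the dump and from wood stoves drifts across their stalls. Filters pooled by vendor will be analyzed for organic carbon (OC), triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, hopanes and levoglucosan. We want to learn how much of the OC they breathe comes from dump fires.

Each vendor's chemical mass balance will contain an LPG profile, or a natural gas surrogate, alongside garbage, vehicles and wood. We will retain it even if its OC contribution is tiny.

The burners may supply a substantial part of the measured PAHs. With no profile to receive those compounds, the fit can assign them to dump smoke, which needs far more OC to deliver the same amount. Triphenylbenzene cannot be relied on to prevent this when PAHs and alkanes also influence the solution.

For every marker, we will calculate the burners' share as their OC multiplied by their marker-to-OC ratio, divided by the measured concentration. We will then repeat each fit without LPG, leaving other settings fixed, and tabulate all source changes. Rising garbage OC with overpredicted triphenylbenzene will suggest misassignment, even if R² holds steady and unexplained OC falls.

Shifts of tens of percent are plausible, but the sparse evidence concerns ambient air and may not transfer to personal samples. We will report the LPG-inclusive exposure with a range from this rerun and from separate substitutions of garbage and wood profiles.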